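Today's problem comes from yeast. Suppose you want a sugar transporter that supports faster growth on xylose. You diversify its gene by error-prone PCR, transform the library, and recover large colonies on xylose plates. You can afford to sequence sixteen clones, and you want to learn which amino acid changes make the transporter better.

You will be tempted to sequence sixteen winners and trust the commonest change. But how common was it before the yeast met xylose? A minor template variant or early PCR error can take over during amplification or cloning. Its descendants collect different extra mutations and pass for independent discoveries.

So first, keep some library from before selection. Plate it on glucose, selecting only for the plasmid, and pick four colonies at random. Sequence those with twelve retested winners. This is the step that matters most. Reading the bulk template again won't do, because Sanger can overlook anything under about 15–20%.

Next, tabulate every change, counting identical winners once. Include silent changes, since one that always travels with a substitution hints at a common ancestor.

Now compare the groups. Anything in both is probably background. A neutral change at starting frequency f turns up in all k winners with probability f^k. At 95%, it appears in all twelve more than half the time. Estimate f from your random colonies. Without them, a universal change has an unknown effect, even if related transporters have that residue.

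Are four enough? Your chance of seeing a variant among n clones is 1 − (1 − f)^n. Four give you 94% for a variant in half the library, but only 59% for one in a fifth. Sequence more before claiming enrichment.

Then rank what remains, favoring different substitutions that cluster or have similar chemistry.

Finally, put each candidate, and the shared change, singly into a clonally purified, verified parent. Compare growth with that parent in fresh yeast. If a candidate fails alone, try it with the shared change, because background can still affect function.

How often are libraries skewed like this? We don't really know, which is why you look at your own.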